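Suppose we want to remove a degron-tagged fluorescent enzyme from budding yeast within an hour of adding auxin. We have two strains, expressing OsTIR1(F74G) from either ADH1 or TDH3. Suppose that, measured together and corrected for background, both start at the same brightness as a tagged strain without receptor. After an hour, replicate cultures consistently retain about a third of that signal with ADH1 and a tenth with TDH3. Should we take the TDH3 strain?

The final signal is the starting amount multiplied by the fraction that survives induction. Extra receptor can lower the first through basal degradation, and it improves the second only if receptor is limiting. For abundant yeast targets, ADH1 normally supplies enough, so TDH3 gains nothing and can leave a larger fraction behind.

Here, however, both strains start at the no-receptor level, so basal loss cannot account for the difference. With equal starts, the lower final signal means a larger fractional drop, at the very time you need it. Take the TDH3 strain.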